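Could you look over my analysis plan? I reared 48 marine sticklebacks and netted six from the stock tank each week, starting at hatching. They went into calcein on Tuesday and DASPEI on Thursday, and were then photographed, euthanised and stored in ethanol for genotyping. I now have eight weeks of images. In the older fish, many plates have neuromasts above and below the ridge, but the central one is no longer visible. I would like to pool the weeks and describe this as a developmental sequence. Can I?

Go ahead and pool the images as a developmental series. Vanishing neuromasts are suspect when the same stickleback has been through DASPEI several times, because restaining is reported to make labelling unreliable. That report is unquantified and other labs' experience is mixed, so check against stage-matched, first-time siblings if you ever reuse fish. Yours were euthanised after their photographs, so week eight was as much a first exposure as week one. The preceding calcein bath is compatible with DASPEI.

1. Arrange the fish by plate count, keeping length as a secondary record, because plates begin at different body sizes.
2. Mark a segment as plated if it contains any calcified sliver.
3. Record whether its neuromasts are missing, solely on the midline or off it, using the ridge or adjacent neuromasts as your reference.
4. Cross-tabulate the two scores.

Expect off-midline neuromasts mainly on plated segments. Losing sight of the central neuromast is a normal part of plate development. In your write-up, state that the order comes from comparing different fish and does not establish causation.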